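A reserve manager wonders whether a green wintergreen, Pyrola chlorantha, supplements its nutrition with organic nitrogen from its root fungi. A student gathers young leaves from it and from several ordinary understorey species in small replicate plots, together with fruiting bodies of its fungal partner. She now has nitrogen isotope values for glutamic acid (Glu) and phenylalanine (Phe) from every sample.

**1. Would a trophic position near 1, calculated from Glu minus Phe, show that the wintergreen lives on inorganic nitrogen?**

No. That calculation assumes Phe passes from food to consumer almost unchanged. Fungus-feeding plants can instead carry Phe some 10–20‰ above their fungus, with little change in Glu. This offsets the fungus's own Glu enrichment, leaving a difference that looks autotrophic.

**2. What should she calculate?**

Taking one amino acid at a time, she should subtract the plot's autotroph mean from the wintergreen's δ15N, then separately subtract the fungal value from the wintergreen's. Uptake is supported if both amino acids exceed the neighbours beyond their natural scatter and Phe shows the larger gain over the fungus.

**3. How much could she then tell the manager?**

She could report provisional support, since evidence for green plants is thin. Even strong enrichment would reveal neither how dependent the plant is nor whether it gains carbon. She should cross-check bulk δ13C, δ15N and nitrogen concentration, and use tracers to confirm transfer.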